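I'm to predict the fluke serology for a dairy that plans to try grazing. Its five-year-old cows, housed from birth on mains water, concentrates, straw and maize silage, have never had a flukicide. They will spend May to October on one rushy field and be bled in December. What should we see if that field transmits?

Drenching might have let antibodies fade before sampling, but these cows get none.

What makes me pause is using old animals to judge their current surroundings, because a durable marker can record exposure from anywhere in life. Many untreated cows infected as heifers apparently stay seropositive for years, probably because some flukes survive, and their adult pasture gets blamed.

But there has to be an earlier infection to carry forward. These cows have never grazed or eaten cut grass, and their water is piped. For fluke purposes, they are first-season animals.

So I expect positives if the field transmits appreciably, and I can put them down to that field. I'll order the ordinary positive-or-negative ELISA for December.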